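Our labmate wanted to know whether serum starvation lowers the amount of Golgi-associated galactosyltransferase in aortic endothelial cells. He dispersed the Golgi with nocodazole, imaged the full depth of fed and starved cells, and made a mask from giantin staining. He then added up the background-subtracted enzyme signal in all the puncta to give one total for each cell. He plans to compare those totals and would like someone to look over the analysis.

Most people would sum the signal inside the Golgi mask and compare cells between conditions, and that is the right approach here.

Nocodazole images do need extra care when the result is a mini-stack count or an amount per mini-stack. In endothelial cells, something like half the puncta may be paired stacks, so treating each as one inflates the amount per stack about 1.5-fold. Labs do not all agree on this, and anyone reporting per-stack values should check for pairs in their own cells.

His result, however, is one total per cell, and he never divides by the number of puncta. Two stacks contribute the same summed signal whether they are outlined together or separately. Estimating stack numbers from object length would therefore change nothing.

He should go ahead, using the same acquisition settings and masking rules for both groups and making sure no pixels are saturated. He can then compare fed and starved cells across independent cultures, reporting Golgi-associated signal per cell.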